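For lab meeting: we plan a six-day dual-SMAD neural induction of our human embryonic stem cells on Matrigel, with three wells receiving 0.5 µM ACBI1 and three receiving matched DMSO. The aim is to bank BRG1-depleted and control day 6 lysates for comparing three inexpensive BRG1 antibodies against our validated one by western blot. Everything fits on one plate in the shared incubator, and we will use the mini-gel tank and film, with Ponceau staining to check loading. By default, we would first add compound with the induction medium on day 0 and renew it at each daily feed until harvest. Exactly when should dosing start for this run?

We need two lysates that differ strongly in BRG1 and contain enough otherwise comparable protein to test four antibodies. We don't need BRG1 to be absent throughout induction, so the start time should depend on how quickly it disappears and how well the cells tolerate losing it.

ACBI1 recruits VHL to degrade BRG1, BRM and PBRM1. It was characterized in cancer lines, where depletion takes hours, and prolonged treatment only leaves plenty of material when the cells can manage without those proteins. Our cells are poor candidates for that. Human embryonic stem cells rely on BRG1-containing complexes, as does early neural specification. Dosing from day 0 would remove them just as we force a change of fate, risking poor growth, detachment or a different cell population by day 6. Ponceau would reveal unequal loading, but it couldn't recover lost material, and a changed cell population could make an off-target band disappear along with BRG1, flattering a bad antibody.

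Would late dosing leave too much protein? A degrader removes existing BRG1, so we needn't wait for dilution through division. VHL and the proteasome are broadly expressed, and an adherent culture is accessible to compound even when dense. From memory, 0.5 µM is comfortably above the concentrations needed in responsive lines. Its exact performance in our cells is an extrapolation, but 24 hours allows a generous margin, and our validated antibody will show the depletion achieved. Loss of BRM could conceal cross-reactivity with that paralog, but this applies to either schedule. The shared incubator, mini-gel and film have no bearing on timing.

Starting on day 0 thus risks the lysates for no benefit to this comparison. We should induce all six wells without compound, add 0.5 µM ACBI1 or matched DMSO at the day 5 feed, and harvest 24 hours later on day 6.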